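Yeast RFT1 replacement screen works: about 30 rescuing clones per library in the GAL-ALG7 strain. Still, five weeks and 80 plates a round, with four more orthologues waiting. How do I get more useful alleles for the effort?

Stop following up clones individually, and run all four orthologues in parallel as separate pools. Make each library by gap repair, select on a few large plates, then scrape, rescue the plasmids in bulk and retransform fresh yeast. Reselecting removes most chromosomal suppressors, including those that alter GAL regulation.

Reselect with ALG7 under its own promoter, shuffling a URA3 RFT1 plasmid out of an rft1 deletion on 5-FOA. GAL-ALG7 can alter precursor supply, so weak rescuers may not transfer. Test your existing hits to see whether this matters in yeast.

Sequence the input and reselected pools with long reads, and rebuild only the five or so best alleles per orthologue, favouring substitutions that recur across independent PCRs. Save spot tests and plasmid-loss checks for those.

Before making new libraries, align your existing hits onto the waiting orthologues, since a few directed changes might save a whole round. Pilot the pooled route on a finished library too. If it loses weak rescuers that work with native ALG7, plate less densely and shorten the outgrowth.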